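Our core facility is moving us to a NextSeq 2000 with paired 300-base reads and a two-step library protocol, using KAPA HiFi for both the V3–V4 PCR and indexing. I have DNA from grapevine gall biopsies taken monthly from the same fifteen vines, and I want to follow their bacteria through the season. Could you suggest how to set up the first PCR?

Amplicon reads reflect whichever templates the first PCR copies, and in galls that means mostly chloroplast, whatever the sequencer.

Choose a reverse primer whose 3′-terminal base matches bacteria but mismatches grapevine chloroplast. Order it with a phosphorothioate bond joining the final two bases, or run this PCR with non-proofreading Taq. Otherwise, expect KAPA HiFi to edit away the mismatch and restore chloroplast amplification.

Experience differs among laboratories, so sequence several biopsies with standard and modified primers. Only if chloroplast almost vanishes should you provisionally expect 30–90% bacterial reads, the rest being largely mitochondrial.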